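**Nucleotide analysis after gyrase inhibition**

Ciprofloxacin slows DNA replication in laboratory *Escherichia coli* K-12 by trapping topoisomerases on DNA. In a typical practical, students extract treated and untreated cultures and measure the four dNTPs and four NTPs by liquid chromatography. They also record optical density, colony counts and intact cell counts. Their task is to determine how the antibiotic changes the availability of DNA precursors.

Because ribonucleotide reductase keeps working while consumption slows, expect dNTPs to accumulate, possibly the pyrimidines. Published patterns are mixed, so examine all four.

Two effects can imitate a shortage. Dead cells contribute optical density after losing nucleotides, and rising NTPs depress dNTP/NTP ratios. First, therefore, compare summed NTPs per intact cell between cultures. If these agree, calculate R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in controls). Otherwise, compare dNTP amounts per intact cell. Increases in most dNTPs argue against general precursor starvation.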